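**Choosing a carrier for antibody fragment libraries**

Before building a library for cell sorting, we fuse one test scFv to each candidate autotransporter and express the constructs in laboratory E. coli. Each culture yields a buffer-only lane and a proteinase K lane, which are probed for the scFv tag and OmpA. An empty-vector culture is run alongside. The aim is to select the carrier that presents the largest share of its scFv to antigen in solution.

1. Measure SurA in every construct's own lanes. Envelope damage varies between fusions, so neither empty-vector cells nor a steady OmpA band excludes internal digestion.
2. Divide digested by buffer-only signal for scFv (F) and SurA (S). Ranking by F alone can reward the leakiest carrier, which may lose half its scFv without displaying any.
3. Shortlist only carriers with F clearly below S, because only that excess loss supports exposure. Treat 1 − F/S as a rough, unvalidated estimate.
4. Choose after immunostaining unpermeabilized cells with displayed and periplasmic controls, since sorting requires reachable cargo.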